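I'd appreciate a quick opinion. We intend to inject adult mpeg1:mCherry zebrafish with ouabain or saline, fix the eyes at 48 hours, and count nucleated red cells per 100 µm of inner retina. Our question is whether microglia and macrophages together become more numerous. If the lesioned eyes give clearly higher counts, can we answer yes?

You are tallying cells through a marker in damaged tissue, where cells often fail to show their usual markers and are left out. That does apply here. At 48 hours this reporter misses many apparent macrophages, so measuring their abundance would take L-plastin staining, with Mpx and H&E to check identity.

For the omission to mislead you, though, it would have to be able to create the difference you see. Essentially all leukocytes are labelled in your controls, so the missing cells belong to the lesioned group, and adding them back could only widen its lead.

Since you are asking only whether numbers rise, a clear increase settles it. Count the red cells as planned, compare the groups using one mean per fish, and report that the population grows.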